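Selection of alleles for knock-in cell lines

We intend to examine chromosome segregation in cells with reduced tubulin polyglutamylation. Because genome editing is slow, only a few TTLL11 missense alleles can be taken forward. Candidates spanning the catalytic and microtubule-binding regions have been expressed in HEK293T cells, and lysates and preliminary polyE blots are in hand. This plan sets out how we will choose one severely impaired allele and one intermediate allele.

The ranking must rest on signal shown to belong to β-tubulin. TTLL11 also modifies an unknown protein migrating between α and β in HEK293T cells, and binding mutants retain that activity. Scoring the entire region, or the band immediately beneath α, could make us discard severe alleles as harmless or choose one as intermediate. Inactive controls do not generate this product, so subtracting them cannot repair the ranking.

First, rerun the candidates beside wild type, empty vector, inactive E441G and binding-defective I594W. Use a wild-type dilution series to choose a load that responds linearly.

Second, separate the subunits on a 10% gel made with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a suitable grade, such as Sigma L5750. Start with 80 minutes at 150 V in 50 mM Tris, 384 mM glycine and 0.1% SDS.

Third, overlay polyE with α- and β-tubulin antibody signals, and outline all three bands individually. No allele is scored until β is clear of the middle band. Reduce the load or extend the run as needed.

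Fourth, verify that I594W keeps the middle band while losing tubulin signal. Only qualitative overexpression blots support this pattern, so we need to see it ourselves. A wild-type appearance calls for rechecking band identities.

Fifth, compute R as β polyE divided by total tubulin, since the mainly tyrosinated α responds poorly. Rank similarly expressed alleles by (R_allele − R_empty)/(R_wild-type − R_empty), and tabulate the middle band separately.

Finally, shortlist one allele near zero and one near the middle of the range. Prefer those retaining the middle band, which suggests a selective defect in microtubule recognition. Losing all three bands suggests faulty catalysis, folding or expression, and would make a segregation phenotype harder to attribute to tubulin. Confirm both choices with purified enzyme and microtubules before editing begins.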